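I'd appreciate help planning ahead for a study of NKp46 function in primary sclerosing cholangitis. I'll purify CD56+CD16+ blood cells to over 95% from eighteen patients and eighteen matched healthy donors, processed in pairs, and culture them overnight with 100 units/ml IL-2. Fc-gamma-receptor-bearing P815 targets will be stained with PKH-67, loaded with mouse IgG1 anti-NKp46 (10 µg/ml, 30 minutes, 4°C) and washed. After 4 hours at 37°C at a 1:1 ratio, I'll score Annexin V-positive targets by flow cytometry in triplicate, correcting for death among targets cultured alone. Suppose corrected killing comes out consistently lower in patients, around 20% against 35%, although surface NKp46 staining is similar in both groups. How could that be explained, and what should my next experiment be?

The likeliest explanation is a defect downstream of NKp46, either in signalling through CD3ζ and FcRγ or in the killing machinery. Next, compare killing and CD107a degranulation triggered through NKp46, CD16 and NKG2D plus 2B4, alongside an IgG1 isotype, and stain for both adaptors, perforin and granzyme B.

Could the gap reflect killing unrelated to NKp46? Background would need to differ by 15 points, which is unlikely at 1:1 because P815 cells are fairly resistant to human NK cells and mouse IgG1 engages human CD16 poorly.

Weak NKp46 responses with preserved NKG2D/2B4 responses would implicate proximal signalling, particularly the shared adaptors if CD16 also fails. Uniformly weak degranulation suggests a general activation defect, while normal degranulation with poor killing points to granule contents.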